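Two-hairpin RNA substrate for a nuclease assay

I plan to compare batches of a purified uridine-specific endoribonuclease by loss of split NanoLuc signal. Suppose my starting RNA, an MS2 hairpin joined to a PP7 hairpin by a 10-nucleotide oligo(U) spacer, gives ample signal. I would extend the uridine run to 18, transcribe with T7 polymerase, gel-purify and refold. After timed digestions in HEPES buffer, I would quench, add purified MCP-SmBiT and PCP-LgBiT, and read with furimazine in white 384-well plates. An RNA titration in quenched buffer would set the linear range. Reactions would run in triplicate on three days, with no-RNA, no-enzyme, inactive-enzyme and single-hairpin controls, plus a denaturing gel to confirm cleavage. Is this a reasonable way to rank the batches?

The first hazard this RNA meets is during its own synthesis, because a hairpin followed by uridines resembles a terminator, and T7 polymerase can also slip on long runs. However, your working substrate already has that arrangement with ten uridines. Extending it may cost yield, but gel purification removes products lacking the second hairpin, and slight variation in spacer length would be shared by every enzyme batch.

On refolding, the extra uridines have little to pair with strongly, so both hairpins should form and leave the spacer exposed. Eight more nucleotides add roughly five nanometres at full stretch, but oligo(U) is flexible and the average separation will grow much less. The luciferase fragments should still meet. You have ample signal to spare, and the titration will reveal any serious loss, as well as any excess of RNA that separates the two fusion proteins onto different molecules.

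During digestion the RNA is naked, so the coat proteins cannot shield it. One cut anywhere in the spacer separates the hairpins, making signal loss a sensible measure of substrate consumed. Cuts at exposed hairpin uridines would still reflect the activity you want. A contaminating nuclease could mimic that activity, but nothing here points to one, and the inactive-enzyme control and gel pattern offer reasonable checks.

After quenching, the RNA waits while the reporters bind. The cleaved halves have no designed complementarity to rejoin them, and SmBiT and LgBiT associate too weakly to restore much signal alone, which your single-hairpin controls test. Quench interference with the luciferase is covered by titrating in quenched buffer. Substantial continued digestion would show up as unexpectedly low signal at the earliest times and disagreement with the gel.

I am fairly confident that none of these risks would distort the ranking unnoticed. Go ahead as planned with the 18-uridine substrate, comparing batches by their initial rates of substrate loss per amount of protein within the linear range.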